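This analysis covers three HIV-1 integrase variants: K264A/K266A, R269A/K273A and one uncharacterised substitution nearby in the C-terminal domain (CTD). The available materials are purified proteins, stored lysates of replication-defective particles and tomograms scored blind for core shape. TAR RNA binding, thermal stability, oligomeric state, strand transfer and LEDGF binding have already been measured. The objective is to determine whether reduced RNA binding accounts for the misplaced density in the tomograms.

Data like these arise when a substitution alters a binding surface and the particle displays the combined effect of every contact lost. The CTD residues that bind TAR are also needed by the Rpt1 domain of INI1/SMARCB1. Our existing controls do not probe that contact, so classification will depend chiefly on measuring both partners.

1. We will prepare His-SUMO-INI1 183–304. Residues 183–265 contain Rpt1 but bind too poorly to substitute.

2. Each GST-CTD will be assayed by Alpha against this fragment and against biotinylated TAR, at subsaturating concentrations chosen from wild-type titrations. NaCl will be about 100 mM, since 500 mM selectively weakens the RNA interaction.

3. The primary outcome for each partner will be (mutant − background)/(wild type − background). Every replicate will include W235F, which binds both, and W235E, which is defective for both.

4. Using wild-type CTD, we will compete each partner with the other and fit four-parameter curves. We expect comparable IC50 values and little effect from an unrelated stem-loop. IC50 values will not be presented as affinities.

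5. Full-length integrase will be checked by co-immunoprecipitation. This matters especially for K264A/K266A, whose INI1 defect rests on isolated-domain evidence. Equal amounts of particles will then be immunoblotted for INI1.

A variant will count as RNA-selective only if RNA binding is lost while INI1 binding remains near wild type, allowing for replicate variation and the W235F result. Both double mutants are expected to fail because they impair the two interactions similarly. The new substitution will be judged on its own measurements.

For any variant that loses both, abnormal cores will be attributed to disruption of the shared surface. Assigning them to RNA will require a separating mutation or independent evidence. INI1 depletion will not serve, because it impairs particle production. Other partners remain possible, as W235E also weakens SAP18 binding.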